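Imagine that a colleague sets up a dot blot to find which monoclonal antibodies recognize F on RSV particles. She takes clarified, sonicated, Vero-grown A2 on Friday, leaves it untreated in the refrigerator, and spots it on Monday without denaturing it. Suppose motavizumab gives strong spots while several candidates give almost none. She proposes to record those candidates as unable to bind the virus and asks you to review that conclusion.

The conclusion doesn't follow, because those candidates may need prefusion F. Sonication can leave such a stock with little, and a weekend at 4 °C removes almost all of it even without inactivation. Strong motavizumab spots show only that F is present.

She should obtain unsonicated virus harvested at 60–63 hours and blot it that day. For later blots, she should slow the loss by fixing it fresh with about 0.05% formaldehyde for 24 hours at 25 °C. Have her retest the candidates beside prefusion-specific AM22, and score negatives only where AM22 binds.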